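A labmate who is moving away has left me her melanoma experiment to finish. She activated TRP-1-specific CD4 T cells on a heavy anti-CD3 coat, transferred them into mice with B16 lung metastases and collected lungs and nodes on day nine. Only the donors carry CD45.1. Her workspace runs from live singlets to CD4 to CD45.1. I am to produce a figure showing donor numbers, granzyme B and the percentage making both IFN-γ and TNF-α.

CD4 sits above CD45.1 in her gating tree, and these cells have spent nine days with their antigen. That is long enough for a sizeable CD4-negative donor population to appear, especially in lung, and the strong activation may have contributed. Those cells tend to be the more cytotoxic and less polyfunctional ones. Her tree would push my counts and granzyme values down and my double-producer percentage up.

I will move CD45.1 directly under live singlets, set its edge on tumour-bearing mice given no cells, and put the CD4 split beneath it. Merely loosening her gate would leave the fully negative cells outside.

For each organ, I will read the negative share, f, from unstimulated tubes, since restimulation can pull CD4 down. My totals should match hers divided by (1 − f). Each panel will show all donors, then both subsets, once I have checked TCRβ and excluded other lineages.

The evidence for this is slim, so I won't presume the size of f. Nor will I write "conversion" unless her input was stringently sorted.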